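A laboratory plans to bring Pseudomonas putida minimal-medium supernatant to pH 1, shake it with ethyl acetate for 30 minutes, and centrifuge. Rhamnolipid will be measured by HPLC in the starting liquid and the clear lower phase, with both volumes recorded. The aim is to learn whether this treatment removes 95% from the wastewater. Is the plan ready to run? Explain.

Model answer: Part of the mixture goes unmeasured, and target hidden in such a part normally makes totals read low. Genome software that silently clips unaligned sequence ends, for example, can make genes seem absent. Here a heavy interphase is likely, and it probably traps rhamnolipid. Anyone seeking product would therefore work near pH 3 and assay the solvent itself.

This question, however, concerns only the water. Rhamnolipid has left it whether it ends up in the solvent or at the boundary. The plan is ready. Multiply concentrations by volumes to obtain the starting mass S and final aqueous mass A, and compare (S − A)/S with 0.95.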